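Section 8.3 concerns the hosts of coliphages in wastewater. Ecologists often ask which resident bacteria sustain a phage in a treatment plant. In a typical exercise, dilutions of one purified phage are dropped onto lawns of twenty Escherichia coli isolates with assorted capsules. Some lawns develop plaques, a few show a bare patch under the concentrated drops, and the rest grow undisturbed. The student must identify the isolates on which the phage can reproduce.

Only the plaques give a firm answer. Bare patches need not involve reproduction, and undisturbed isolates may still produce phage in liquid, even without any fall in optical density. This occurs in Acinetobacter baumannii. Its extent in other species is uncertain, and lawns sometimes overstate susceptibility instead, so test the doubtful isolates directly.

The essential tool is an indicator, a separate strain on which the phage forms countable plaques. Dilute each doubtful isolate's overnight culture a hundredfold into three 6 ml LB cultures containing 10^4 PFU/ml. Shake at 37°C for three days, subculturing 1:100 daily. Before each subculture and at the close, assay a filtrate on the indicator. Carry along a proven host, sterile broth with phage, and uninfected bacteria, the last to reveal prophages or colicins.

Dilution alone reduces the inoculum to roughly 1 PFU/ml, whereas a 5 µl drop requires about 200 to register. Persistent counts far above carryover, with sound controls, therefore establish replication in liquid. Loss of phage, despite growth on the proven host, means no infection was detected. Confirm delayed or unreplicated rises from the original stock, and tabulate agar and broth findings separately.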